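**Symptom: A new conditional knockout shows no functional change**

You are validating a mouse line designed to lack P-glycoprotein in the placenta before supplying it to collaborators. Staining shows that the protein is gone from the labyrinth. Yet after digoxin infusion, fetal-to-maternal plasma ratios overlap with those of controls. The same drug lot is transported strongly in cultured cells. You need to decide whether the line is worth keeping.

The customary test uses a substrate proven in cells, but cultured monolayers lack the mouse placenta's architecture. Its P-gp is sandwiched between two syncytia connected by connexin26 channels. Digoxin permeates membranes poorly and seems narrow enough to take those channels, so even complete deletion may barely register.

Keep the line and retest with paclitaxel, a lipophilic substrate whose minimal projection diameter of 1.6 nm exceeds the roughly 1.4 nm pore. Deliver about 3 µg/h under the skin for 48 hours, establish that levels have stabilised, and sample both genotypes on day 17.5. Use an assay that reaches 0.2 ng/mL.

Dialyse fetal and maternal plasma from each genotype to equilibrium, then scale the total ratio by the fetal free fraction over the maternal free fraction. Full deletion should give a severalfold increase. Do not require the corrected ratio to reach one, as it can stay lower without any P-gp.

The size rule rests on few drugs, so benchmark the assay against a global knockout or an inhibitor.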